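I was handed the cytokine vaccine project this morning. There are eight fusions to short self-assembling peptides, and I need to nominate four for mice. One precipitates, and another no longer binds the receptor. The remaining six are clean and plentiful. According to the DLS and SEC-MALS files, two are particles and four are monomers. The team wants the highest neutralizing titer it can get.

I can drop the precipitating protein and the nonbinder. Can I drop the monomers? Nothing in our goal requires a particle, and those files describe only behavior in buffer. An apparent monomer can still be far more immunogenic than unfused antigen, so six candidates remain.

I'll look for subtler differences by SPR, flowing equimolar fusion and unfused cytokine over immobilized receptor. With about six fifteen-minute dissociations each, I can compare slopes of ln(R/R0), the log fraction of signal remaining, against replicate scatter. Slower release earns a preference.

If we have spare mice, I'll put comparably labeled fusion and unfused protein into opposite footpads and image the popliteal nodes for at least 72 hours. Stopping after a day could reverse the ranking.

Neither hint is validated, so neither gets a veto. My four will cover different peptide types and include monomers. I'll compare them with the identical unfused domain at matched dose and adjuvant, measure neutralization and titers against antigen and scaffold, and then see whether either hint tracked the outcome.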